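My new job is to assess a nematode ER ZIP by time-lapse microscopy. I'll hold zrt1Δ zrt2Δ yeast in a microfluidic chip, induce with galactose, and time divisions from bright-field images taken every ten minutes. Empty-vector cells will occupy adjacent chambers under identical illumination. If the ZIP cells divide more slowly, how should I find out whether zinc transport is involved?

Light damage is the first suspect in any time-lapse, but equal exposure of the control accounts for that. More troublesome is that I'd be reading a single symptom from a process with two consequences. Releasing a stored material depletes the store and enriches its surroundings, and a delayed division doesn't say which mattered.

The store in this case is the ER, emptying zinc into the cytosol. With both main importers gone, I'd be inclined to dismiss cytosolic excess and put the delay down to ER starvation or overexpression. Even measuring a fall in secretory zinc wouldn't show that the fall limits growth. On plates, an insect ER/Golgi ZIP slows this very host, and cytosolic excess appears to be why. One protein on agar can't settle what mine does in a chip, but I could easily get the explanation backwards.

I'll perfuse induced cells of both strains with medium containing TPEN, a chelator able to cross membranes, and keep parallel chambers without it. The plate dose of 20 µM is my starting point, and I'll go lower if control divisions suffer. What I need is a shorter cycle in treated ZIP cells than in untreated ones, since the strains would also converge if the controls slowed. A zinc-rich feed can wait, because further slowing might be an independent injury. Faster division under TPEN is the result that would point towards zinc being delivered to the cytosol.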